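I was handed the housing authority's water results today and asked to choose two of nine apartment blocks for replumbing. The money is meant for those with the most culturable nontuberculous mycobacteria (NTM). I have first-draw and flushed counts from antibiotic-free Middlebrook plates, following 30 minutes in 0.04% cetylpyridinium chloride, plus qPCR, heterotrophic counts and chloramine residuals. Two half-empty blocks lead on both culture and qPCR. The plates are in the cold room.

Before choosing anything, I need to learn what share of each sample's colonies are mycobacteria. The pretreatment leaves some competitors alive, and in half-empty blocks they could supply nine colonies in ten or more. Busy blocks may yield mostly NTM, so raw counts could misdirect the money. I can't lean on qPCR, since standing water can boost both populations.

I'll start wherever heterotrophs reach thousands per mL, treating that as a rough warning only. From every sample I'll randomly pick at least a tenth of the colonies for MALDI-TOF, with bead beating and a mycobacterial library and positive control. Unknowns get sequenced, and failed subcultures get their own column. Zero NTM in thirty picks still allows about 10%, so I may need more.

My ranking will use presumptive CFU/L × NTM isolates ÷ isolates analyzed, with no fractions shared between samples. I'll show the inputs too.

If the two leaders drop but their qPCR remains high, I can't clear them, because overgrowth can conceal NTM. I'll label those cultures compromised and resample, adding an antibiotic medium whose recovery I've checked.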